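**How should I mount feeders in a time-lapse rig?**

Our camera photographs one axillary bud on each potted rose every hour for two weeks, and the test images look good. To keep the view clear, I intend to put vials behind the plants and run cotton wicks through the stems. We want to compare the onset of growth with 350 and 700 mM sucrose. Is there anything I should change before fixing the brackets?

Most people would first wrap the wicks against drying, but at 300 mM or more, sugar can crystallize even on protected cotton. A late bud might then simply be underfed. Keep both concentrations and mount the brackets for leaf feeding instead. Strip the leaf at the filmed node to its two lowest leaflets, and immediately dip the freshly cut rachis, its central stalk, into a 1.5 mL tube of solution. Top up so that the tip stays covered. After a week, remove another 0.5 cm and resubmerge it straight away to renew uptake.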